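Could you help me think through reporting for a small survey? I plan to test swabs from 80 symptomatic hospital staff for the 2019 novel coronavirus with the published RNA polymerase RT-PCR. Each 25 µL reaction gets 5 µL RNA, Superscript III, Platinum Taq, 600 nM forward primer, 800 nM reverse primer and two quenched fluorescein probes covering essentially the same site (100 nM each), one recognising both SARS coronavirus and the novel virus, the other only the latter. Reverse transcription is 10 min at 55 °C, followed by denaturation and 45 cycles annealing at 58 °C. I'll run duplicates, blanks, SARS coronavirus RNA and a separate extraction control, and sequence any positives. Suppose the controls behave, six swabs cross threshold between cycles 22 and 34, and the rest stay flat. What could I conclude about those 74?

A flat trace is informative if the reaction could have detected a small amount of virus, so it is worth considering whether two probes sharing a site could hide a weak positive. They do compete for each template strand, but both recognise the novel virus and both carry fluorescein. Whichever binds is cleaved and contributes to the same signal. Their sequences are also near copies on the same strand, so they won't pair up and sequester each other, and amplification itself is driven by the primers. Mixing them gives no reason to distrust your negatives.

Your controls show that extraction, reverse transcription and amplification worked. The six positives, once confirmed by sequencing, also show detection in real swabs across twelve cycles, roughly a 4,000-fold range of RNA. As with any swab test, the result describes the specimen on the day it was taken, so someone with persistent or strongly suggestive symptoms should be swabbed again.

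For the survey, give the proportion positive as 6 of 80, or 7.5%, with a 95% confidence interval of roughly 3–16%, and state the swab type and time since symptom onset.

The other 74 are valid negatives, and you can report them as "2019 novel coronavirus RNA not detected".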